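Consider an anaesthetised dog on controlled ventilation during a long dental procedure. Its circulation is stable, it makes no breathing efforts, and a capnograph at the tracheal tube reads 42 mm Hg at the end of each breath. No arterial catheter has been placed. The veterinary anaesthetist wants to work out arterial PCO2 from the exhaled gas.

Most people would first write end-tidal PCO2 = (1 − d) × arterial PCO2, with d a fixed dead-space fraction. This predicts that dilution persists after any pause.

But exhaled gas is a flow-weighted mixture from regions that empty at different speeds. Short expirations underrepresent slow, CO2-rich regions. A pause should let gas mix, reopen some collapsed units and draw alveolar PCO2 towards the venous level, which exceeds arterial. A long expiration then delivers that gas to the sensor. Thus d depends on timing, and the gap can vanish or slightly reverse.

This reasoning gives the procedure. If a pause is safe, set 10 breaths per minute at 1:2, so expiration lasts 6 × 2/3 = 4 seconds. Hold end-inspiration for 10 seconds, read the end of the first exhaled plateau, and reinstate normal ventilation.

For adult humans, including those with non-severe acute respiratory distress syndrome, reading ≈ arterial PCO2 + 1 to 2 mm Hg, with a standard deviation near 3. That relation has limited support and cannot be assumed in dogs. Check it against arterial samples taken just before the hold.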